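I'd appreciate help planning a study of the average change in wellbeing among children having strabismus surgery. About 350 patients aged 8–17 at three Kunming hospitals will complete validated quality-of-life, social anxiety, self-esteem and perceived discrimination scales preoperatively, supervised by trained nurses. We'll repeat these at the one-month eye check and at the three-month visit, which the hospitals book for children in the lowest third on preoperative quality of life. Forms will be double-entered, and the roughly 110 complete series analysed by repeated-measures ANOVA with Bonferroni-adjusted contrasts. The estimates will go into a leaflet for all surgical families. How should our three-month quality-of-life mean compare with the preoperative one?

With only about 110 of 350 children completing the series, my first concern would be that those who return differ from those who don't. Here we know how they differ, because the hospitals book them for having low scores. That makes them unrepresentative of your leaflet's readers, and they may have more to gain from surgery. Ordinary dropout is probably minor beside this booking rule.

The rule also biases the change within those children. Comparing each child with themselves assumes that measurement error and good or bad days average out at both visits. But the lowest third includes a disproportionate number who had a bad day at baseline, and that bad luck won't systematically recur. Their mean will rise even if surgery does nothing, which is regression to the mean.

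For roughly normal scores, the lowest third averages about 1.1 standard deviations below the overall mean. If scores correlate at roughly 0.6 to 0.8 between visits, you would see a spurious gain of about 0.2 to 0.45 standard deviations, comparable to a plausible surgical benefit. ANOVA with Bonferroni adjustment could readily declare it significant. The one-month contrast in these children is affected too, as are the other scales to the extent that they share those fluctuations.

Your three-month mean should therefore be clearly better than the same children's preoperative mean, but the difference will overstate the average benefit and shouldn't go into the leaflet. Collect three-month forms from everyone, or from a random sample chosen regardless of baseline score, using the same method of administration. If that isn't possible, report the one-month change for the whole cohort, labelled as such, and keep the three-month result as a description of a selected subgroup.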